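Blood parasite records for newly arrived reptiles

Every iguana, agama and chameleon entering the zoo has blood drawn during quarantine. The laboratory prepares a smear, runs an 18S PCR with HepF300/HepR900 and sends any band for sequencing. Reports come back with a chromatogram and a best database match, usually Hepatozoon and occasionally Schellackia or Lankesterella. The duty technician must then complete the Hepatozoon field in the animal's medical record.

1. Enter "undetermined" for any Schellackia or Lankesterella match, however tidy the chromatogram. Our primers favor these parasites and can leave accompanying Hepatozoon invisible.

2. Order hemogregarine-specific PCR or melt-curve qPCR, because repeating the original reaction repeats its bias.

3. Examine the smear, since gamonts establish hemogregarine infection.

4. Accept any verified positive, but change the entry to "not detected" only after a negative independent molecular result. Microscopy overlooks light infections.

5. Include known mixtures when validating the assay, because evidence for this preference is limited.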